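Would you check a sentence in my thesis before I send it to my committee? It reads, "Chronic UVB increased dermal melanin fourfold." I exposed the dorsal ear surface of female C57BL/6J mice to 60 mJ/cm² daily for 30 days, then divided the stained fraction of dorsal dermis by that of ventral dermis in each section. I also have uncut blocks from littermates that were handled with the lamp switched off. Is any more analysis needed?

Yes, cut those littermate blocks before keeping that sentence. Your denominator may have shrunk, because one-sided UVB can deplete shaded dermis while the two faces together remain near normal. If they started equal and the total held constant, a fourfold ratio would mean only a 1.6-fold dorsal increase. The littermates will supply the real figure.

Stain fresh sections from both groups together and apply one threshold. Separate dermis from epidermis on each face. Add melanin area per millimeter of ear length to your measurements, so that you can sum the faces without distortion from thickening, and average within each mouse.

Next, divide the irradiated group's mean by the littermates' mean for dorsal dermis, ventral dermis and both combined. Put all three ratios in your sentence with confidence intervals, and report the epidermis separately.

The ventral result is your own check on an effect so far supported by one laboratory. If ventral falls, dorsal rises and the total is steady, write that UVB altered the distribution of dermal melanin. Reserve "increased dermal melanin" for a higher total.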